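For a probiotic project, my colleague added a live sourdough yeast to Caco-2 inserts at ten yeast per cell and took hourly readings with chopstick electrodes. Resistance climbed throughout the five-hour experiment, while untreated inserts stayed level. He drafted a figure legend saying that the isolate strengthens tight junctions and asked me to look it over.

I told him the legend was unsupported. Live yeast raise resistance nonspecifically for some six hours, perhaps by piling onto the monolayer, even when junctions are loosening. His curve cannot establish so much as an undamaged barrier.

He should repeat the exposure with 1 mg/mL Lucifer Yellow on the apical side, measuring basal fluorescence at the outset and hourly for seven hours or longer. Dividing the treated fluorescence gain by the control gain and multiplying by 100 gives relative flux. Values consistently under 100 would support his claim, whereas values over 100 indicate leakage.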